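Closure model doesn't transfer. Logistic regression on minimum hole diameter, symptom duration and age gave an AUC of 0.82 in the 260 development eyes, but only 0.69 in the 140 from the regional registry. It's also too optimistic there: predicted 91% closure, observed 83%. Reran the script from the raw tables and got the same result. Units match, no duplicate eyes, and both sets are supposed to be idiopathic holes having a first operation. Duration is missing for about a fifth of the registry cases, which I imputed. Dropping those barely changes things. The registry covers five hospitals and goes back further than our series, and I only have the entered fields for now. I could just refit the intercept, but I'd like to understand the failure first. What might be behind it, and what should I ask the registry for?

My best bet is that the registry mixes surgical eras and measurement methods. Older operations without ILM peeling would lower closure, while inconsistently measured diameters would weaken discrimination. For example, horizontal scans often miss an oval hole's long axis, so if you used radial scans and the registry used horizontal ones, its holes would read too small and the predictions would be optimistic. Different closure definitions or a narrower range of hole sizes could also contribute. Refitting the intercept won't change the AUC.

Ask for hospital, surgery date, peeling or flap technique, tamponade, OCT device and scan pattern (radial or horizontal), the definitions of diameter and closure, and outcome timing. Request about 30 original scans across hospitals to remeasure masked.

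Meanwhile, compare predictor distributions, check the calibration slope and bootstrap your development AUC for optimism. With only about 24 registry failures, 0.69 is uncertain by roughly 0.12 either way. If recent, comparably treated eyes calibrate well, suspect era. If remeasured diameters disagree, fix those before recalibrating.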